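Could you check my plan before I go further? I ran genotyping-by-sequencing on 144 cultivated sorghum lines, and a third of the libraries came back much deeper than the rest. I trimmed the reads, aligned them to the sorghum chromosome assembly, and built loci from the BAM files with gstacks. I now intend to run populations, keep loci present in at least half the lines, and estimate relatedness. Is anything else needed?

Your loci were defined by their positions on a genome assembly, so they already correspond across lines, and your plan is sound.

Deep libraries would concern me if you had no genome and were merging each sample's loci with cstacks, which can silently drop most shared tags, particularly well-covered ones. In that case, you would pool sample-labelled consensus sequences, cluster them with `ustacks -m 1`, and filter by presence. You would then collapse tags at least 98% identical before alignment, so that alleles kept as separate references did not hide SNPs. Your reads never pass through cstacks or a reference made of tags, so none of this is needed.

Go ahead as follows.

1. Check mapping rates and missing data for each line.
2. Run populations with your 50% presence threshold.
3. Apply your normal genotype quality and allele frequency filters, and inspect sites with extreme depth or excess heterozygosity.
4. Estimate relatedness from the filtered SNPs, keeping the deep libraries in the analysis.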